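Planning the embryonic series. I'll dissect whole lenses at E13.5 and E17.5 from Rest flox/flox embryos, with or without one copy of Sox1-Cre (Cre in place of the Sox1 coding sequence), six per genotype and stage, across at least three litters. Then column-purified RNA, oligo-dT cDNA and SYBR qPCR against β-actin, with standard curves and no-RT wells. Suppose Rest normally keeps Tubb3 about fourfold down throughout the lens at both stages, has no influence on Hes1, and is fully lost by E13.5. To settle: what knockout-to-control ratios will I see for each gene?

Because Cre replaces the Sox1 coding sequence, every knockout is also a Sox1 heterozygote, while the controls have both copies. Could that move either gene? Sox1 matters for fibre elongation and γ-crystallin expression, but the lens defects require loss of both copies, and heterozygous lenses develop essentially normally. With tissue composition preserved, a dosage effect big enough to mimic or mask a fourfold change is unlikely. Rest is already gone by the first dissection, so both stages should show the derepression.

Expect knockout-to-control ratios of about 4 for Tubb3 (roughly two cycles earlier after normalising to β-actin) and about 1 for Hes1, at both E13.5 and E17.5. Six embryos per group should resolve this comfortably.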